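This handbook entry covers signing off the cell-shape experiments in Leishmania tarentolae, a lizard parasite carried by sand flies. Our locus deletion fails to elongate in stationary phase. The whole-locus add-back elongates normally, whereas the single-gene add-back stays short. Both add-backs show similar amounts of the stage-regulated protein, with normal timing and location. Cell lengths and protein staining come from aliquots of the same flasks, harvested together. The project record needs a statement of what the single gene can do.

Record the gene as insufficient to restore elongation in this background in culture.

1. File the staining with the length measurements, because their shared flasks establish that the short cells had the protein.
2. Cite the whole-locus rescue, because it shows that the defect can be corrected.
3. Sign off without sand fly infections. Staining gut-derived cells is needed when development is scored in an insect, where an add-back can lack protein that it makes in culture. Here, expression and shape were measured in one environment, so the usual interpretation holds.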